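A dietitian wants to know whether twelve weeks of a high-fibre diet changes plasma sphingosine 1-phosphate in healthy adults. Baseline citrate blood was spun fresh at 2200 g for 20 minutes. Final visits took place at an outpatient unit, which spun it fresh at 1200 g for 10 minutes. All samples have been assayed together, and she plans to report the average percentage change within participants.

1. Why would the standard paired test fall short?

It would credit the diet with any difference caused by processing. Nor can she assume that the lighter final spin could only raise S1P. Twenty minutes at 2000 g or more can elevate it slightly, perhaps through leakage from compacted red cells, so an inflated baseline could mimic a dietary reduction.

2. What must she establish before predicting the bias?

She needs platelet counts on fresh plasma from both procedures. Moderate spins clear platelets well in some laboratories and poorly in others, for reasons still unknown. Only with clearance confirmed should she expect the outpatient procedure to read lower. Even then, the evidence across labs is mixed and needs a local check.

3. How can she estimate the change?

She should split fresh donor blood between the procedures and calculate F = exp(mean(ln(outpatient/baseline procedure))). With citrate dilution handled consistently, she then calculates R = exp(mean(ln(final/baseline))) for her participants. The corrected percentage change is 100 × (R/F − 1). Its confidence interval must include uncertainty in both ratios.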